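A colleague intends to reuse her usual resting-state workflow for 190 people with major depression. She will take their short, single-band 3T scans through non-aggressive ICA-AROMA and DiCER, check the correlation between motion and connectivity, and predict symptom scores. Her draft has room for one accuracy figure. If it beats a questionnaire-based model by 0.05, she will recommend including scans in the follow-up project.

The weak point is resting that recommendation on one pass. In healthy participants with such scans, ICA-AROMA finds different components on each run, changing cohort motion metrics and prediction accuracy, and DiCER widens the spread. Stability in clinical cohorts is unsettled, so she needs to measure it in hers. Saving a seed would only let her recover the same single solution.

She should fix preprocessing, exclusions and prediction folds, then run ICA-AROMA three times from different starts and confirm that the decompositions differ. Each run should proceed separately through nuisance regression, DiCER, filtering, connectivity and prediction. For each, she should also correlate every edge with mean framewise displacement, then calculate the mean correlation and its distance dependence.

A spread in accuracy far below her 0.05 margin would let her stop and report those three runs. She should budget for a larger one, in which case she should extend to about ten, report every outcome's mean, minimum and maximum, and recommend scanning only if the margin holds across runs.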